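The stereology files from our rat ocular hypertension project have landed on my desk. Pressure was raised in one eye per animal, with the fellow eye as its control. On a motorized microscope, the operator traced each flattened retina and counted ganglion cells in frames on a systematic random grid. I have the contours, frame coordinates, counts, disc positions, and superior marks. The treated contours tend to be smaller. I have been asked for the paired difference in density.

The grid samples fairly within each contour, but it cannot sample tissue that never reached the slide. If treated retinas lost more of their thinly populated edge during dissection, they have fewer low-count frames, and their means are pushed upward. Their estimated totals are pushed downward. Pairing does not cancel this, because each eye was dissected separately. I therefore need to select frames from anatomy that is present in every eye.

1. I will convert the contours into masks at one scale, omitting relief cuts, and express pixels and frames by distance from the disc and angle from superior. I will mirror left eyes so that nasal and temporal sides correspond.
2. To keep differently placed cuts from shrinking the overlap, I will split each mask into thin rings, arrange each by angle, remove the cut gaps, and straighten it into a centered row. Frames move with their pixels. Holes and folds stay put as missing data.
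3. I will register all treated and fellow masks on the disc and find the territory they all cover.
4. For each eye, I will keep frames centered in that territory and divide their summed counts by their summed sampled tissue area.
5. I will subtract fellow from treated density and analyze one difference per rat.

The union of the masks approximates a complete retina, so its area minus each eye's area will indicate whether treated eyes are missing more. I will also examine the slides for torn borders, because a small contour might instead reflect shrinkage or eye size. Coarse maps, with the mean fellow-eye map subtracted, may reveal recurring sectors of loss.

I will report the all-frame estimate beside the matched one. A disagreement would suggest unequal coverage, although the matched estimate cannot tell me whether pressure damaged the periphery outside that territory.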